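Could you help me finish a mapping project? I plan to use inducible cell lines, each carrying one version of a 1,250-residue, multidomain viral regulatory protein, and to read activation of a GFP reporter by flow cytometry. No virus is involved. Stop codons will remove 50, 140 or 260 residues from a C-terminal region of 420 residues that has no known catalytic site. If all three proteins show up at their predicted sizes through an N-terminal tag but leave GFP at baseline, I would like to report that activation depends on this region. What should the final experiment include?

The most valuable addition is a line in which the protein ends at residue 830, so that the whole region is gone.

Your three proteins would each carry an incomplete piece of that region, and they could all fail for the same reason without the region being needed. In a herpesvirus protein studied in cultured cells, a long deletion keeps some function that shorter ones lose. That finding rests on one N-terminal construct and is unexplained, so for your C-terminal series it is a risk to check, and I would not count on recovery. Inducible expression and flow cytometry do not remove the ambiguity, because it lies in the constructs.

1. Build the full 420-residue deletion, with the same tag and promoter as the others. Add a second boundary nearby if you can.
2. Isolate two independent clones, so that an oddity of one line does not decide the result.
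3. Induce them alongside the wild-type line, an empty-cassette line and one of the inactive shorter truncations. Take immunoblot samples from the same cultures.
4. Use the same gates throughout. Subtract the empty-cassette fluorescence from each line's value, and express the difference as a percentage of the corrected wild-type value. Repeat on separate days, and keep any line whose protein is mislocalized, since it may still function.
5. If you see no protein, shift the boundary and try again, because that test is uninformative.
6. If you see protein but no GFP, measure another endpoint, such as a second responsive transcript, and run a folding or partner-binding test.

Reproducible activity above the empty cassette means you should call the region dispensable in this assay and state the percentage. An accumulated, apparently folded remainder that fails at both endpoints supports a requirement. Until you have one of those results, report only that the three truncations abolish activation.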